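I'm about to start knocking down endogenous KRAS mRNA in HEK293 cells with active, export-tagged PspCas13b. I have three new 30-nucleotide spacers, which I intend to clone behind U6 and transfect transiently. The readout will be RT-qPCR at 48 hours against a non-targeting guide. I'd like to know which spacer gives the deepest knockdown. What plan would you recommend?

Put all three spacers and the control into a modified U1 cassette. It gives better Cas13b knockdown of KRAS than U6, which can make a useful spacer look mediocre. Nuclear retention of U6 guides is the suspected explanation. After the human U1 promoter (about 400 bp), place an adenosine as the first transcribed base, then your spacer and direct repeat. These replace the snRNA body, so the Sm site and stem-loop 4 are gone. Preserve the native downstream region, including the 3′ box. Keep your export-tagged enzyme and choose the best spacer from replicate transfections.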